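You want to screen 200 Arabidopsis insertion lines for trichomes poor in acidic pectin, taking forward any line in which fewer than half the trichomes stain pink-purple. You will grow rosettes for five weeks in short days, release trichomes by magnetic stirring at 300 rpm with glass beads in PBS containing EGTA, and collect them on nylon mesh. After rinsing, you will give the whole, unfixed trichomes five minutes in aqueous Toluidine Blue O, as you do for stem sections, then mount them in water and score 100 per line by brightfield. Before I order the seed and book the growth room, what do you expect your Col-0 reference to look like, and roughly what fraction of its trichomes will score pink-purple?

The staining time comes from stem sections, where the blade has exposed the walls and the dye meets pectin immediately. A whole trichome presents a different surface. Its wall lies beneath a waxy cuticle, and Toluidine Blue is a charged dye in water, which an intact cuticle should largely exclude over five minutes. Nothing in this preparation deliberately removes that barrier.

Could the isolation open it anyway? Detachment exposes the base, and the beads will snap some branches and scuff some surfaces. Dye should enter at those places, but I doubt that gentle stirring will strip the cuticle generally. Entry through the base might colour the lower stalk, although a strongly binding dye should advance slowly along such a long cell.

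EGTA could also matter, because removing calcium loosens pectin and may extract some. That would mainly affect the exposed base, however, and I wouldn't expect it to empty a thick, covered wall. Residual PBS could compete with dye binding, but the rinse should deal with that. Mounting in water preserves the pink-purple shift, and five weeks in short days should supply plenty of mature trichomes, so neither worries me.

That leaves access to the wall as the likely determinant of the score. A pectin-rich trichome with a sound cuticle would look negative, while a damaged one would look positive. If Col-0 falls below the halfway threshold, nearly every line goes forward, and the exceptions may simply have leaky cuticles or brittle branches.

I expect Col-0 to look mostly colourless and glassy, with pink-purple patches at torn bases and breaks. My estimate is that about one trichome in ten will score as convincingly stained, provided a coloured basal rim doesn't count. I am fairly confident that it will be well under half, though much less sure of the exact fraction. Hold the order and stain one batch of Col-0 as planned, beside a deliberately crushed portion. Strong colour at the breaks with pale intact branches would show that this screen is measuring permeability.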